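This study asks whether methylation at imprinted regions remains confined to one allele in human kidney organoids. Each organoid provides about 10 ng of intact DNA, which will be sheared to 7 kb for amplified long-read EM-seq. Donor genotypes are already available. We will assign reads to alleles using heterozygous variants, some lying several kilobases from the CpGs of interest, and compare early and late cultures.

Allelic estimates depend on how many independent molecules span both a variant and the target CpGs. Standard denaturation, in 20% formamide at 85 °C, probably breaks some of these long templates. Deeper sequencing cannot replace them, so we will prepare libraries with more formamide and less heat.

After TET2/BGT protection and cleanup, each 6.6 µL eluate will receive 13.4 µL formamide, reaching about 67%. It will be heated at 80 °C for 10 minutes and immediately chilled. Because APOBEC tolerates the diluted solvent, deamination will follow directly in 100 µL. Purified products will be amplified with KOD One and depleted of short fragments.

Support for a complexity benefit is still narrow. We will therefore first divide spare DNA between the two conditions, keep PCR cycles equal and count unique spanning molecules at matched depth.

For the main analysis, we will verify conversion with an unmethylated spike-in, remove duplicates and assign alleles using variants that conversion cannot obscure. We will calculate each allele's methylated fraction and compare allelic differences between culture ages, treating organoids as replicates.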